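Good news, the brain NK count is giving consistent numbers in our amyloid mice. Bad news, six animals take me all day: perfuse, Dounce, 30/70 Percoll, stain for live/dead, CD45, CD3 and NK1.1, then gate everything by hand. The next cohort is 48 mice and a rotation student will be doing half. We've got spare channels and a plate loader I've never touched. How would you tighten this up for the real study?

I'd fix the panel before speeding anything up. In amyloid brain, activated microglia gain CD45 and autofluoresce, so your gate could give consistent counts that are partly microglial. Microglia and macrophages can also express NK1.1 themselves in neurodegeneration, which blocking won't fix. That is unsettled and may not hold in amyloid mice, so check in a pilot.

- Add CD11b, CD64, CX3CR1, F4/80 and a bright NKp46. Set aside CD45-intermediate CX3CR1+ microglia, then count live, single, CD45-high, low-side-scatter, CD64−F4/80−CD3−NK1.1+NKp46+ cells. Don't dump CD11b, which mature NK cells express. CD49a and CD49b will separate out ILC1s.

- Pilot this on three amyloid mice and three controls, with spleen and FMOs. Look for NK1.1 in each myeloid gate against its own background. Compare old and new gates in the same files to see whether your earlier numbers hold.

- Replace the layered gradient with one spin in 30% isotonic Percoll, about 700 g for 15 minutes at room temperature with the brake low. Remove the myelin and keep the pellet. Compare methods on paired pilot hemispheres, and keep 30/70 if recovery or debris is worse.

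- Stain in a 96-well plate. Block for 10 minutes with anti-CD16/32 plus 5% mouse serum, stain in 50 µl of master mix for 25 minutes at 4°C, and wash twice at 400 g. Add counting beads just before acquisition.

- Learn the loader on spare splenocytes. Start with 200 µl per well, enable mixing and rinsing, and check dead volume and carryover. Filter brain samples and run them before spleen. If it clogs or wastes cells, tubes are fine at this batch size.

- Use one gating template with saved instrument settings, then review every sample blind to group.

Run six days of eight mice, balancing genotype, sex and treatment within each day. Rather than taking 24 mice each, have one person perfuse while the other processes, which is faster and keeps each step in the same hands. If you must split them, give each person half of every group.

Have the student practice on spare animals, and use one more channel for CD19. A jump in B cells flags poor perfusion, which can swamp a small NK count.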